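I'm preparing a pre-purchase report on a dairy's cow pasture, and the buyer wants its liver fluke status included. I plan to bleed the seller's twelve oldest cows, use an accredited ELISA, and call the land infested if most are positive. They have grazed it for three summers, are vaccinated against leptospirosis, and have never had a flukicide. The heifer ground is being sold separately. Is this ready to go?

Not yet, because you're judging one parcel through animals that have also lived on another. A trace that persists can't tell you which home it came from. Antibodies from the heifer ground could end up devaluing perfectly good land.

Three summers is no guarantee of a clean slate. Many untreated cows seem to stay positive for years after infection as heifers, probably because some flukes survive, so your majority rule doesn't protect you.

Get numerical results before turnout, add second-season heifers and first-lactation cows, and run faecal tests on the adults. Read falling levels with age and scant eggs as likely carryover, and high levels in old cows with several shedders as likely reinfection. Then retest seronegative cows after a season spent solely on the sale parcel. If the buyer can't wait, report transmission there as unconfirmed.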